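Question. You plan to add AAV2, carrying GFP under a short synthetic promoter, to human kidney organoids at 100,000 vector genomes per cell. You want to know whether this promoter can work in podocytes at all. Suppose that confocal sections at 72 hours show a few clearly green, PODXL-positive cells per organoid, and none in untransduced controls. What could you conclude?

Model answer. Expression is being read through a stock delivery vehicle that may suit these cells poorly. Whenever delivery is patchy, a dark cell is ambiguous, because it may never have received the cargo. That is likely here: AAV2 labels kidney organoids weakly, whereas AAV6 lights them almost throughout and is the place to start for broad coverage.

Poor delivery misleads, however, only if the conclusion rests on the dark cells or on the fraction labelled. This question rests on the green ones. An inefficient capsid can hide podocytes that would have expressed GFP, but it cannot make an empty cell fluoresce. The construct can therefore drive expression in at least some podocytes. Report that, without claiming a proportion, and keep AAV2, since a capsid comparison could not change the answer.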